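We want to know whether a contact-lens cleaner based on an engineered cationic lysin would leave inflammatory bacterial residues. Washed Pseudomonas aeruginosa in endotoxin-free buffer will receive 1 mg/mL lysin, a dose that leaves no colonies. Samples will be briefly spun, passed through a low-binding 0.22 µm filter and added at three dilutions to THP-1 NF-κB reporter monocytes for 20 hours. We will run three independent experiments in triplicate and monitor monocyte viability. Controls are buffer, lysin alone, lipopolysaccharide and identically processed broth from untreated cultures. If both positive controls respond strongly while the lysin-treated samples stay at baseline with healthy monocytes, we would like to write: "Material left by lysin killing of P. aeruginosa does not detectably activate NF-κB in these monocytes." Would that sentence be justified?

The sentence requires that the monocytes can respond, that a baseline reading is not caused by toxicity, and that the material left by killing actually reaches them. Strong positive controls would establish the first, and viability monitoring covers the second. The lysin-only control also tests whether the protein itself is stimulatory.

The third rests on the assumption that a lysin dissolves bacteria into freely filterable pieces. An absence of colonies shows only that they cannot grow. A cationic lysin can kill by damaging the envelope while leaving largely intact bodies or large fragments. At 1 mg/mL, it may also bind and aggregate negatively charged lipopolysaccharide, membranes and nucleic acids. The spin and the 0.22 µm filter could then remove most of the inflammatory material. A low-binding membrane limits adsorption, but it still retains particles by size.

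The processed broth might seem to control for this, but it contains material shed during growth, without any lysin to aggregate it. Its activity shows that some bacterial stimulants survive processing, and says little about recovery from washed, lysin-killed cells. Purified lipopolysaccharide does not test that recovery either, and dilutions and repeats would all share the same loss.

The proposed result could therefore arise either because the residue is inactive or because active residue was discarded. That distinction matters for a cleaner, since dead bacteria and debris may stay on a lens, and monocytes can respond to both. Neutralization of endotoxin by bound lysin is also possible, but a silent filtrate cannot distinguish it from removal.

The sentence would not be justified, as the result would support only a statement about the filtered supernatant. To address the residue, the authors should test the whole lysin-killed suspension, unspun and unfiltered, alongside an equal number of washed, heat-killed bacteria as a positive control for particulate material. They should make the broader claim only if that control responds and the whole lysin-treated suspension stays at baseline with healthy monocytes.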